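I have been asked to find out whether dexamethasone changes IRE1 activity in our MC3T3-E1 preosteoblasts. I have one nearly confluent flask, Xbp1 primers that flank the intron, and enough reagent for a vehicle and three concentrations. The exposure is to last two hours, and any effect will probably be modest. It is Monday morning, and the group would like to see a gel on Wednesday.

The usual routine would be to split now, dose after lunch and lyse two hours later, but that would catch the cells reacting to the split. Replating drives substantial Xbp1 splicing in this line, cresting at roughly 6 hours and fading to baseline by 24. A matched vehicle would show me that background without giving me resting cells, and I could miss a modest change. I cannot safely subtract it either, because the responses may not add. Nor would a trypsin-free split rescue me, as the splicing goes with attachment and spreading.

So I will seed identical plates by 10:00 today, leaving room for a doubling or two, and start dosing no earlier than 10:00 on Tuesday. Positive control wells will get 2 mM DTT for 6 hours, timed so that everything is lysed together.

For each lane I will report spliced intensity over total intensity, along with the fold change. I also want a subconfluent well left until Wednesday morning as a 48-hour reference. If my vehicle exceeds it, I will repeat with a longer rest.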